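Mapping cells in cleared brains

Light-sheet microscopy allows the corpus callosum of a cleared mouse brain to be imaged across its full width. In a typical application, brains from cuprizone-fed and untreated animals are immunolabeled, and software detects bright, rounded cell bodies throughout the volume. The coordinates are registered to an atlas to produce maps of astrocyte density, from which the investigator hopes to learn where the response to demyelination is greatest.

A density map reflects both where cells are and where they express the chosen antigen. S100B gives the compact objects that spot detectors favor, and it marks almost all GFAP-positive cells at the demyelinating midline. Toward the sides of the tract, however, roughly a third may be unlabeled. An evenly distributed population can thus appear to peak centrally, however good the optics.

The antibody should therefore be selected before clearing. Conventional sections from every group are labeled for GFAP, S100B, SOX10 and DAPI, which keeps poor antibody penetration from confusing the test. Among SOX10-negative cells, a marker's coverage is the number it labels divided by the number labeled by either astrocyte marker. This upper estimate is calculated separately for central and lateral zones, and should be high and similar wherever densities will be compared.

For demyelinated lateral tissue, GFAP is preferable to S100B, although spot detection must then give way to scoring connected signal around counterstained nuclei, checked by blinded manual counting. Locally validated ALDH1L1 is another candidate. The maps describe marker-positive astrocytes, and differences in total number require an independent marker's support.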